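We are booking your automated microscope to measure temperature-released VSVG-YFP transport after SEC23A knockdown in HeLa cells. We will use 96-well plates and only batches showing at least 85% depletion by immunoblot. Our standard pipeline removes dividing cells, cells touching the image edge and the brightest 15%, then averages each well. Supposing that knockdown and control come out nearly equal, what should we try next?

Most people would blame poor knockdown, but your immunoblot requirement takes care of that.

I would look at whether the tidying removes the most demanding conditions. When a factor becomes limiting only under stress, excluding the stress makes it seem irrelevant. An antifungal can likewise appear useless against Cryptococcus in ordinary air yet inhibit it at the carbon dioxide level of tissue, possibly because the gas alters the fungal membrane.

For export machinery, the stress is abundant cargo, and your brightness filter discards the cells experiencing it. You would underestimate the defect and might abandon a perfectly good knockdown.

The loss of transport is around 30% in high expressers, against around 10% in the others, probably because SEC23B is sufficient for smaller loads. Your next step should therefore be to reanalyse with the brightness cap off, using exposures that leave bright cells unsaturated. Don't simply average them back in, because the majority will swamp them. Set low, medium and high classes from the controls, starting with the top fifth as high, and compare median surface-to-total ratios within each. Report all three, with high declared beforehand as the main comparison. If that class holds fewer than 50 to 100 cells per condition and replicate, book more fields.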